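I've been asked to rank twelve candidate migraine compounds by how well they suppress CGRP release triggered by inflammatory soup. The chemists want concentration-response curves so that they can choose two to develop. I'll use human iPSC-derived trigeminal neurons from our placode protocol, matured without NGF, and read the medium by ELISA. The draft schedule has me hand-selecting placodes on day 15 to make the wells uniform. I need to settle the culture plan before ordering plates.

Every curve depends on a gap between soup and vehicle, so I need neurons that still make CGRP at assay time. Hand-selection defeats that. Once placodes are parted from the flat cells, their CGRP mostly disappears, and I'd be trying to inhibit a signal near the floor. Why they need their neighbors is unresolved, but I don't need that answer to proceed.

I'll take the entire day 15 culture up in Accutase and seed Matrigel wells at 200,000 cells/cm². A single well-mixed suspension should help with uniformity. They'll stay until day 55 or later in N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin.

Our induction may differ from the one this is established for, so I'll run a pilot ELISA with 24 hours of soup or vehicle, plus four hours of 80 mM KCl. Forskolin stays the same everywhere, as it releases CGRP too. A window of about threefold is plausible.

I'll tell the chemists that compounds could act through either cell population. I'm deleting the selection step, and I'll begin dosing once the pilot shows a clear soup response.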